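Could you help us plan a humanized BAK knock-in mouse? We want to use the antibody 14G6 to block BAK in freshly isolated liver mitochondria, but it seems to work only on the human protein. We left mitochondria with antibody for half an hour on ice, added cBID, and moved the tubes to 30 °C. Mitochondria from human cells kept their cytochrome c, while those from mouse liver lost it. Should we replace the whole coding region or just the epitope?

Before designing a mouse, repeat the experiment with 0.1 mg/mL 14G6 for 30 minutes at 30 °C, and only then add cBID. This antibody binds mouse BAK slowly, possibly because a loop must move aside, and needs warmth to block it efficiently. After pre-incubation on ice, cBID can activate the still unbound BAK and destroy the epitope. Your human control cannot reveal this.

Run both species with cold and warm pre-incubations. Include warmed tubes lacking cBID, with and without antibody, to detect release caused by heat. If warming restores enough inhibition, ordinary mice will do.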